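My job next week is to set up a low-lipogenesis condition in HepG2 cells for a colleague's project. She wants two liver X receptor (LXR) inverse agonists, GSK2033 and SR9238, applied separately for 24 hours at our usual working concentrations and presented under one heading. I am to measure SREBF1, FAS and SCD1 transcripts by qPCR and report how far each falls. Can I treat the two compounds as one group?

What gives me pause is that a shared label and scaffold can hide opposite responses in this family. BE1218 is a close relative with the same published description, but it partially activates an ABCA1 reporter in CCF-STTG1 astrocytoma cells, where GSK2033 and SR9238 suppress it. It also activates a lipogenic reporter in HepG2 cells. With BE1218 on the list, I would have to sort the compounds by their direction from vehicle. I would also be wary in animals, since GSK2033 reportedly raises lipogenic gene expression in mice with steatohepatitis.

My list has only GSK2033 and SR9238, though, and my readout is lipogenic transcripts in HepG2. Both lower those transcripts in that line without loss of viability. Whether they do so through true inverse agonism is unsettled, but the grouping needs only their direction, which is known. So this is an ordinary expression experiment.

1. I'll seed HepG2 cells evenly, with triplicate wells for vehicle, GSK2033 and SR9238.
2. I'll dose at our working concentrations, keeping the solvent content identical in all wells so that it cannot account for a difference.
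3. After 24 hours I'll extract RNA and reverse-transcribe equal amounts from each well.
4. I'll run qPCR for SREBF1, FAS, SCD1 and our reference gene.
5. For each target I'll subtract the reference Ct to get ΔCt, subtract the mean vehicle ΔCt to get ΔΔCt, and calculate relative expression as 2^(−ΔΔCt).
6. I'll repeat on independent passages and plot each compound as its own bar, since she wants to know the size of each fall.

Nothing here calls for reclassifying the ligands or running assays on purified receptor. The two compounds go under one heading as she asked, and I'll seed the cells on Monday.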